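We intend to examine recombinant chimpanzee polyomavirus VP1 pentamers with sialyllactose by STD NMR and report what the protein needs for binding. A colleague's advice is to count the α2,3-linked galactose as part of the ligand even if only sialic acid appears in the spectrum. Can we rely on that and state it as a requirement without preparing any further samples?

You can adopt it as your working assumption, but stating it as a requirement takes a check.

An STD signal arises when saturation passes from protein to a bound ligand's proton. It therefore reports proximity within the intact glycan, and cannot tell you whether a fragment would bind. For New Jersey polyomavirus VP1, only sialic acid responds, although galactose forms nearly a third of the interface and sialic acid's methyl glycoside gives no detectable binding at 2 mM.

The chimpanzee protein conserves that site and gives a very similar spectrum, so it probably shares the requirement. However, human polyomavirus 12 VP1 also shows only sialic acid signals and contacts only that sugar. The pattern thus fits both kinds of site, and separating them means changing the ligand.

Using 27 µM protein and 2 s saturation, measure 2 mM 2-O-methyl-α-Neu5Ac and, separately, 3′- plus 6′-sialyllactose at 1 mM apiece. Follow a blank glycoside spectrum by adding the 3′ parent, and repeat any unresponsive isomer alone. Keep galactose in your proposed ligand, and run these samples before calling it required.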